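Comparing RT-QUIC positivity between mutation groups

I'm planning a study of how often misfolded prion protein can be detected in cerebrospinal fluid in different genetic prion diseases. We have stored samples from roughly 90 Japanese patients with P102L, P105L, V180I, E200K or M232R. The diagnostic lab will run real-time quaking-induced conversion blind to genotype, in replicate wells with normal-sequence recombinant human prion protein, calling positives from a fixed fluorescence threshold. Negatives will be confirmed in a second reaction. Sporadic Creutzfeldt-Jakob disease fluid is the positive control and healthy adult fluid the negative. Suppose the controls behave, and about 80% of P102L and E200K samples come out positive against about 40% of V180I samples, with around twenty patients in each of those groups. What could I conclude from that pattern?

A prion seed leaves the brain, waits in frozen fluid and then meets recombinant protein during cycles of shaking. Storage could cost it activity, but these aggregates tolerate freezing well, and halving positivity in one genotype would require markedly different handling of that group. Nothing here suggests that.

In the well, a V180I seed must recruit protein differing by one residue. Single substitutions can hinder templating, but this mismatch would have to push about half of otherwise detectable samples below threshold. Valine to isoleucine is a conservative change, and after the first additions the growing end consists of normal-sequence protein. P102L and E200K seeds also face mismatches and amplify well, although position matters. Moreover, V180I disease typically progresses slowly with little protease-resistant prion protein in the brain, so scarce or weakly active seeds are a likelier explanation than the mismatch itself.

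The pattern would support the conclusion that prion seeding activity is detected less often in V180I cerebrospinal fluid than in P102L or E200K fluid with this assay. Roughly 8 of 20 against 16 of 20 is reasonable evidence of a difference, though its size is imprecise. A negative result therefore does little to exclude V180I disease and does not show that misfolded protein is absent.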